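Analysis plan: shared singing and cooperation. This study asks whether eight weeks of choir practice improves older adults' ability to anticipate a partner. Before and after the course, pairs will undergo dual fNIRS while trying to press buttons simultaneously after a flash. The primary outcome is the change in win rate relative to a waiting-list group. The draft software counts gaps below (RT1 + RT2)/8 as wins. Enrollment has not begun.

Scoring will change before enrollment, because independent fast reactions often satisfy the draft rule, letting racing masquerade as a choir benefit. Wins will require a raw gap below (A1 + A2)/8, where A = (exp(RT) − 1)/2.5 for RTs under 1.6 s and A = RT otherwise, all in seconds. Participants will learn that quick responses make the game harder, but neither the formula nor the breakpoint. Because findings vary between laboratories, we will first check that pilot pairs told to race win less often than pairs told to coordinate.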